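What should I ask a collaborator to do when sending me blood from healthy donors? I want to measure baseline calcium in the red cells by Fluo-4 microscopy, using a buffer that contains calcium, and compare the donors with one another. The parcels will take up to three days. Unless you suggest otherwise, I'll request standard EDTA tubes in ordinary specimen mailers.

Resting Fluo-4 fluorescence rises within three days when healthy blood sits at room temperature in EDTA or heparin, so your mailers could make normal donors look unusual. It's unclear how much is extra calcium and how much is the dye behaving differently.

Request citrate-phosphate-dextrose-adenine tubes kept at 4°C, and image within 72 hours of collection. Results are mixed across labs, so rehearse this first, reading stored samples beside new draws from the same people. Adopt it if hemolysis barely changes and the signals agree much more closely than the differences you're seeking.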